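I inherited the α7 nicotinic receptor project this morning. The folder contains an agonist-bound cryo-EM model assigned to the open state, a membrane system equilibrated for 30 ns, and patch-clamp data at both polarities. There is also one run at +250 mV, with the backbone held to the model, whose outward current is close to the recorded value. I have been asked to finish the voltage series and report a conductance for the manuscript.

That outward match tells me little about inward flow. Incoming cations may depend on side windows in the extracellular domain, which can be pinched even when the pore is open. Freezing them could cut inward current severalfold, and 30 ns is far too little for them to settle.

So I need relaxation first. I'll taper off the backbone restraints and run four 1 µs replicates at zero voltage, tethering the agonist at about 0.25 kcal/mol/Å². Once domain RMSDs, hydration and opening radii level off, I'll pick at least two frames with wet pores and typical windows, without knowing their currents. Collapsed frames are out.

Each backbone then gets held to its own frame at 5 kcal/mol/Å². I'll run at least three 150 ns replicates at each of 0, ±100 and ±250 mV, with the field equal to voltage over box height. Current is net charge over time, and each polarity gets its own slope.

Support for this fix is narrow, and outward current could overshoot, so I'll run the original model alongside and check both against the patch data.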